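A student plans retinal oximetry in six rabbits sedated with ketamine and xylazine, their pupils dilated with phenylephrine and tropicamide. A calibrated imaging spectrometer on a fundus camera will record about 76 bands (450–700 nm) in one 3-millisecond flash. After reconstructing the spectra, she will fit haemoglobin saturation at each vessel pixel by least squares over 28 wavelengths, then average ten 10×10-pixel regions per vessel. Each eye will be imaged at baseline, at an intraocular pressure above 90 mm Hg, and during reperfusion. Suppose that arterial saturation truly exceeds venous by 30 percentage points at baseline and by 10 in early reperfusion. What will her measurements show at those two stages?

Dividing one short flash among 76 bands leaves limited light in each, so I would first check whether noise could create or hide your differences. Suppose, roughly, that each pixel's fitted saturation is uncertain by 10–20 percentage points. You average 1,000 pixels per vessel, which would reduce that to about 0.3–0.6 points if they were independent. Reconstruction correlates neighbouring pixels, but even with only 50 independent values the error is about 1.5–3 points per vessel, or 2–4 for an artery–vein difference. Averaging across vessels and six rabbits brings this well below your smaller, 10-point gap. Individual pixels may look mottled, but random noise will not consistently favour arteries over veins.

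Absorption could also use up the available contrast. A 100 µm blood column transmits only roughly 5–10% at the strongest green and yellow bands, so stray light can flatten those peaks and bias saturation. Your fit also draws on more weakly absorbed wavelengths, however, and rabbit vessels lie superficially over a bright, myelinated background. An illustrative 20% compression would turn gaps of 30 and 10 into 24 and 8. Erasing the pattern would require losing most of the spectral contrast, which is unlikely in refilled vessels, although collapsed vessels at high pressure may be unreadable.

The timing is favourable too. Blood moving at roughly 10–20 mm per second travels only 30–60 µm along the vessel during the flash, and a sedated eye barely moves. Reperfusion evolves over seconds to minutes, so each image captures essentially one state at all wavelengths.

You should see arteries reading roughly 30 points above veins at baseline and roughly 10 points above them in early reperfusion, a narrowing of about 20 points. Absolute saturations will be somewhat less certain than that pattern.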